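Two genes that overlap on a map assembled from embryo scans may seem to be active in the same tissue. In fact, signal from a thin covering layer can be misplaced inward, probably through limited resolution and weak landmarks, so overlap needs checking in sections. Whatever an instrument cannot resolve, it reports as one thing.

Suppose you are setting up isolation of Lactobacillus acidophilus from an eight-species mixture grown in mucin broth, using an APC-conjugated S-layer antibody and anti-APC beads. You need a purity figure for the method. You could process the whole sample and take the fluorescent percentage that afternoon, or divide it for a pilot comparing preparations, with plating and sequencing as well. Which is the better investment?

The quick route treats each detected object as one cell, so close neighbours disappear into it. A bacterium adhering to the target is absorbed into its count much as the covering layer is absorbed into deeper tissue. The magnet keeps the pair despite a specific antibody, the cytometer records one positive, and purity is overstated. Unlike overlap on a map, this contact is physical and can be broken.

Choose the pilot. Trypsin can release attached species while leaving fluorescence and capture intact, though this is established for only one strain and antibody.

1. Bind antibody, then beads. Wash, remove any serum thoroughly, and split the sample.
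2. Incubate one half in about 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37 °C. Leave the other in buffer.
3. Load separate columns, wash three times and elute.
4. Examine eluates and flow-throughs by cytometry. Non-fluorescent eluate events should fall with digestion. Shorten it if target recovery falls too.
5. Plate and sequence both eluates before quoting purity.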